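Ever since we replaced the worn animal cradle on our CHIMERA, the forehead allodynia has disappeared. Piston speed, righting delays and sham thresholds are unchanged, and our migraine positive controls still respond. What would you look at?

I'd look first at head position. The new cradle has probably shifted where the piston lands. Hits over bregma can produce forehead allodynia while hits a few millimeters forward leave thresholds near sham. Both delay righting, which reflects loss of consciousness and can't confirm trigeminal sensitization.

- Check the contact point using a cadaver and an inked tip, comparing both cradles if possible. Shim or realign to center it over bregma, then fix that position using external landmarks.
- Compare head angle, piston clearance and any padding, since the worn cradle may have let the head sit lower or flatter.
- Film the head's swing at high speed, and adjust strap position and tension to match the old trajectory.

How much shift is tolerated is uncertain, so confirm with a small blinded cohort of bregma hits and shams before considering more energy. If allodynia stays absent, test old and new cradles side by side. Keep the old one, as its wear is your template.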